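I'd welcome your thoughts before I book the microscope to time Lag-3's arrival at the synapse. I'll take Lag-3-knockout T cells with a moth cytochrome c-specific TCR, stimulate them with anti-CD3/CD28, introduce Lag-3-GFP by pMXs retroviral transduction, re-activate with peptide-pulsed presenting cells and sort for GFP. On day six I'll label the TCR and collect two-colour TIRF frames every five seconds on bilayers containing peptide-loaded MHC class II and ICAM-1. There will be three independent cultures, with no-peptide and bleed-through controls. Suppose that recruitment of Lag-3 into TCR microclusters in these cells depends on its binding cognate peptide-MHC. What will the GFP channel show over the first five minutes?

With cognate peptide, expect Lag-3-GFP puncta to appear with TCR microclusters within roughly the first minute of contact, travel inward with them, and accumulate centrally by about five minutes. Without peptide, GFP should stay largely diffuse.

Binding to peptide-MHC concentrates Lag-3 where the TCR is engaged, and actin flow carries those clusters inward. Retroviral expression could exceed natural levels, but excess protein would mainly raise the diffuse background. It is unlikely to create peptide-dependent puncta that track the TCR, and your no-peptide cells share the same expression. Go ahead and book, and start recording before the cells land, bearing in mind that arrivals less than five seconds apart may look simultaneous.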